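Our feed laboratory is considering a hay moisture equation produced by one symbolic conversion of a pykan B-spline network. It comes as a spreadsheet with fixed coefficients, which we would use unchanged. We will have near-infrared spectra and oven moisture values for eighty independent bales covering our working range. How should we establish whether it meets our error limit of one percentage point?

A single output from an automated selection can be unrepresentative, because slight numerical disturbances may change what gets selected. In pykan, identical reruns can turn equally accurate networks into good or useless equations, probably by enlarging rounding differences. Anyone judging that method needs repeated conversions, each compared with its network.

That variation only enters when an equation is generated, however. Yours may have been a lucky extraction, but its coefficients are now fixed, and what another run would have produced cannot change its errors on your hay.

An ordinary external validation will answer your question. Apply the spreadsheet to all eighty spectra, calculate bias and root mean square prediction error against the oven values, and plot residuals across the moisture range. Accept the equation if its error, allowing for sampling uncertainty, is within your limit.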